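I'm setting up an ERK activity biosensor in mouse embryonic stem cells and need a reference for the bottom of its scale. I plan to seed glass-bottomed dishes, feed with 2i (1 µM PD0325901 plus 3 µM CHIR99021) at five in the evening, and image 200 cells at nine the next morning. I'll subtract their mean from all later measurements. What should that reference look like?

Your whole scale will rest on a suppressed state being a true zero. Suppression often leaves something running, and a sensitive readout picks it up. Yeast geneticists encounter this with a self-excising resistance marker whose promoter leaks when nominally off. The marker is probably lost continually, which would explain why good clones struggle in selective broth.

Your nominally off state is sixteen-hour-old 2i, and it may well read above the sensor's real floor. Subtracting it would shrink every later value, erase weak signals and perhaps give you negative activities.

The particular trouble is CHIR. In its presence, phosphorylated ERK is undetectable for about four hours after feeding but can climb back from around eight, despite the MEK inhibitor. With PD alone in serum/LIF, it stays down for a full day. Other groups' experience varies, and your sensor's response to the rebound needs measuring.

Prepare sister dishes in 2i and in serum/LIF with only 1 µM PD, adapted for two passages. Image them at 1, 4, 8, 16 and 24 hours after feeding, and blot matching lysates for phosphorylated and total ERK on one membrane. Use PD alone as your reference once the blot confirms lasting suppression.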